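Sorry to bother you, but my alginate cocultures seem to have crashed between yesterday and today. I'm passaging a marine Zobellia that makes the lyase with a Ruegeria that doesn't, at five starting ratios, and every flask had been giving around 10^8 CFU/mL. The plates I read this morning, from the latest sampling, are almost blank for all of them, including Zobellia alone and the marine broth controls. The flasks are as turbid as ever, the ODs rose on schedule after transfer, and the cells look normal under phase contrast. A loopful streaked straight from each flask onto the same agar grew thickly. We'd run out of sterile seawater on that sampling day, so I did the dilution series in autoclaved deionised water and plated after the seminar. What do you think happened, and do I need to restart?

Your cultures are almost certainly fine, and you don't need to restart. The cells most likely died of osmotic shock in the deionised water, made worse by the wait during the seminar. Many marine bacteria need sodium and divalent cations to keep their envelopes intact. Your direct streaks skipped the dilution and grew thickly, which shows that both the flasks and the agar are good.

Keep passaging on schedule, and replate from the current flasks today. Dilute in sterile natural or artificial seawater and plate within about 15 to 30 minutes. If you're still out, marine broth works provided you plate promptly, as does 2.5% NaCl with about 25 to 50 mM magnesium chloride or sulfate. Spread 100 µL of the 10^-4, 10^-5 and 10^-6 dilutions, expecting roughly 100 colonies on the middle one.

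If you'd like confirmation, dilute one sample in both seawater and deionised water, then plate each immediately and after a seminar-length wait. Only the deionised water counts should collapse. Should the seawater counts also be low, check the dilution arithmetic and, if you flame your spreader, that it has cooled.

Record the affected time point as missing because of the diluent. Don't estimate ratios from the few survivors, since the two species may die at different rates. The ODs remain valid, and if you froze a pellet or aliquot that day, species-specific qPCR could recover the approximate ratio, though it won't be directly comparable with CFU. Otherwise, one gap in a passage series should matter little. Do check whether any transfers were made from those dilution tubes in case you set up side cultures, and put aside a reserve bottle of sterile seawater for sampling days.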